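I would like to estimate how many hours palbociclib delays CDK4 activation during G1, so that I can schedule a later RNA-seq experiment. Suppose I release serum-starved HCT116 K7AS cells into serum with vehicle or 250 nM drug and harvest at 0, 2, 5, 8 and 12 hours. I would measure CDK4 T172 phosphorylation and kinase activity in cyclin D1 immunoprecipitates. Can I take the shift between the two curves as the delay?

**Best answer:** Those curves could suggest little delay even while the drug is working. At 5 hours in your system, phosphorylation and activity persist in cyclin D1 pull-downs but fall in p21 pull-downs. The split shows up consistently on blots, though it has no numbers attached, and its extent at your other time points is unknown. Probably the complexes that stay active are ones no longer bound to p21.

Divide every harvest three ways. Use one portion for cyclin D1 and another for p21, measuring T172 phosphorylation and pRb-kinase activity in each. Plot those pools separately, without averaging them. Blot the third portion directly for pRb phospho-T826 to follow inhibition inside the cells.

Support for T826 falling at this dose is only informal, so try the 5-hour point first. Serum should raise the signal and palbociclib should lower it. If it stays high, revisit dose and timing before collecting the series. If it falls, keep the dose whatever the cyclin D1 beads show, and schedule your RNA-seq from the phospho-pRb curves.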